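Dear colleague,

A hasty reader would take a negative PCR from a sheep's nasal swab to mean that the animal carries no mycoplasma. Yet diluting the extract tenfold can turn it positive. Something purified with the target, possibly abundant background DNA, holds back amplification.

Seawater chemists can be misled too. When they pool extracts, negatively charged surfactants hide positively charged ones from a detecting dye, probably by pairing with them. Assaying the extracts separately reduces the masking. In both cases, a target's companions decide how much of it shows.

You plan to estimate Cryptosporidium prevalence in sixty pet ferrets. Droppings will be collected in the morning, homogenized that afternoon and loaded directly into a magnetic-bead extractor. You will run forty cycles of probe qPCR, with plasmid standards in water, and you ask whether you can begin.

I would pilot it first. Your samples reach the detector with baggage that your standards lack. Fecal residues could act as the swab material and masking surfactants do, hiding light infections and lowering your estimate. You have no separate extracts to keep apart, and dilution sacrifices target, so try removing the interference early.

Cat feces extracted this way can be inhibitory almost throughout, and a solvent wash recovers three to four cycles. For ferrets, that remains a lead to test.

Split some samples, including known positives. In the hood, mix 100 mg with 1 mL of 2:1 chloroform:methanol in resistant tubes. Spin, discard both liquid phases, dry the solids at 40°C and extract. DNA should mostly stay with them. Add equal control DNA to reactions containing washed extract, unwashed extract or water. Adopt the wash if the lag behind water shrinks and your positives appear at least as early.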